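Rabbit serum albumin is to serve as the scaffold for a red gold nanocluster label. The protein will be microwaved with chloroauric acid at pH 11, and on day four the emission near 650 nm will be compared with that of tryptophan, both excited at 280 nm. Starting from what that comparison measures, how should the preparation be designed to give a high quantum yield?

Quantum yield is photons emitted divided by photons absorbed. For aqueous sample and reference of equal absorbance, Φ = 0.12 × F(red band)/F(tryptophan), where F is integrated, corrected emission.

The red emission depends on how many emitting clusters form and how efficiently each radiates. Clusters grow inside the albumin, so whatever accompanies the protein has a route into Φ. Fixing protein concentration alone therefore does not fix the result.

In undialyzed microwave preparations with Sigma-Aldrich bovine albumin, non-defatted ≥96% protein gives roughly 30% lower Φ than ≥98%, and six equivalents of palmitic acid raise Φ for defatted protein by about a quarter. Whether cluster number or efficiency improves is unsettled.

For rabbit albumin, where the gain is untested, six is the starting dose. Forty milligrams is about 0.60 µmol, requiring 3.6 µmol of palmitic acid, or 62 µL at 15 mg/mL in ethanol.

Split three fresh batches made with defatted ≥98% protein into untreated, ethanol-only and supplemented portions, scaling the dose. Equal rises credit the solvent, and no rise calls for plain ≥98% albumin. Your working expectation is that palmitic acid beats ethanol on day four, and on that result you adopt it for the label.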